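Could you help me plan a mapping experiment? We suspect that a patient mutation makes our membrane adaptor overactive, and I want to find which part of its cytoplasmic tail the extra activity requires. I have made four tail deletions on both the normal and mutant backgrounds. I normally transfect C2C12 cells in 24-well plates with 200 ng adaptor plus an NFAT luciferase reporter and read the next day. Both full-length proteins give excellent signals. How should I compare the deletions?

Two active proteins can give the same reporter signal once overexpression has exhausted the cells' capacity to respond, even if one is three times stronger. Your map depends on seeing the mutant's advantage disappear, and a next-day reading could make it disappear for every construct.

Establish that advantage with the full-length pair first. Use 100 ng adaptor and 100 ng reporter, and collect lysates roughly 9 hours after the mix goes on. Membrane proteins can signal that soon, though evidence for this exact timing is limited. Check your cells with a parallel 24-hour plate, doubling adaptor from 6 ng until the light stops increasing. Keep reporter constant and balance the DNA with empty vector.

Settle on a condition where both proteins stand clear of empty vector and have room to rise, then run the deletions there. For each pair, calculate (mutant/control) divided by (normal/control), and confirm matching abundance by western blot. A region becomes a candidate when removing it brings that ratio toward one while both signals remain above baseline and below the plateau.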